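To learn whether a response needs calcium from outside the cell, physiologists disable ORAI entry channels with pore mutations. The standard entry assay goes flat, yet calcium oscillations persist, probably fed by an undetected trickle. Deleting all three channel types makes the oscillations run down.

Similarly, a Toxoplasma strain that cannot grow in culture without added uracil still multiplies slowly in immunodeficient mice, probably because their tissues provide just enough. In each case, a defect that seems absolute leaves room for activity under favourable conditions.

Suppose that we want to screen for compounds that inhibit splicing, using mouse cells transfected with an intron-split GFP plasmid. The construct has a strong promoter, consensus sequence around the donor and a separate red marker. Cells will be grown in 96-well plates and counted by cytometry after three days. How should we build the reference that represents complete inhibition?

The scale will be anchored to something deliberately broken, and any function it retains can be enlarged by a generous setting. A mutated donor corresponds to the mutated pore. Strong flanks, like host uracil, probably keep the process going, and numerous plasmids let a trickle of message register. The reference would read high, narrowing the assay window and exaggerating the percent inhibition of weak compounds.

How much damage suffices has to be learned by experiment. Evidence from one intron shows that, with consensus flanks, substituting either of the first two intron bases leaves a large green population, sometimes near the parent's. Silencing requires both substitutions, or one with an altered flank. Therefore change both bases. Before screening, compare this construct with the parent and marker-only cells, gate on red, and accept it only if green intensity and percent positive are at background.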